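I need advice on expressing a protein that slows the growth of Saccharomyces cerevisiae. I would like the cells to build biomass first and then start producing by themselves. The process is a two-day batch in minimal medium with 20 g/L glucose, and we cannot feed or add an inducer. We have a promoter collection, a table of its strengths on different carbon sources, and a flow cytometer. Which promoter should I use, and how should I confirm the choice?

Most people would try ADH2, because it is off on glucose and strong on ethanol, which the batch eventually supplies. However, strength in ethanol-grown cells does not predict strength after glucose exhaustion. In a batch like yours, ADH2 may deliver only a few percent of its ethanol level. The reason is unsettled, but it may start too late, when protein synthesis is already restricted. Choose from time courses in your own process.

1. Make SSA1 your lead candidate. It rises across the diauxic shift and peaks at around two days. Add HXT7, which would lead for a one-day harvest, and retain ADH2 only for comparison.

2. Fuse each to GFP with an identical terminator, ideally at a single shared locus to fix copy number. Prepare a TEF1 benchmark and a GFP-free control too.

3. Grow all five in your production medium, buffered with, for example, 100 mM MES. Sample early, roughly every four hours around the shift, and onward to harvest. Track glucose and ethanol, because the timing moves with strain and inoculum.

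4. Analyse 5,000 to 10,000 cells from each sample immediately. Correct mean fluorescence using mean forward and side scatter: N = FL / sqrt(FSC × SSC). Report 100 × (N / Nref − 1), taking Nref from the control grown alongside.

5. Require both low early expression and high absolute expression during production. SSA1 responds to stress, so check whether your burdensome protein turns it on prematurely. Stable GFP also lingers, so a late peak does not establish ongoing transcription.

6. Replace GFP with your gene in the top two constructs, and measure titre as well as growth. Recovered growth could simply mean that almost nothing is being made.

Let that last step decide, since support for SSA1 is thin and comes from fluorescence alone. If you later move to rich medium or ethanol feeding, reconsider ADH2.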